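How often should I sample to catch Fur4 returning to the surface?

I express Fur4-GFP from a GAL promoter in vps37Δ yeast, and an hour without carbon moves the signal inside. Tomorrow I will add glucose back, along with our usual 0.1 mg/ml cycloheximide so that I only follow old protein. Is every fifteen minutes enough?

Change the medium first. That dose of cycloheximide keeps internalized Fur4 inside, even in vps37Δ, so you would miss the recycling at any sampling interval. Let promoter repression limit new synthesis: give 90 minutes of galactose, then 20 of glucose, before starving. Refeed half the culture with glucose alone, and include the drug in the other half only for comparison. Image and assay radiolabeled uracil uptake at 3, 10, 30 and 60 minutes, reporting 100 × uptake / pre-starvation uptake. Expect recovery only in the drug-free half.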